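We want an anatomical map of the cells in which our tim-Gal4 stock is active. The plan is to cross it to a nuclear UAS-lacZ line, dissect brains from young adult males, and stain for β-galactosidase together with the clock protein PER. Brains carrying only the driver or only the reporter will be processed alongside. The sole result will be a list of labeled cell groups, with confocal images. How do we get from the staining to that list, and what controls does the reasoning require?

Start from how the signal arises. A cell with an active driver makes Gal4, Gal4 switches on UAS-lacZ, and the antibody detects the resulting enzyme. Observed staining is therefore driven expression plus any reporter leak plus staining background. Driver-only brains show the background, and reporter-only brains show background plus leak. Signal beyond both marks driver activity.

The same reasoning falls short when the measurement is day/night locomotor activity. In young adult males, tim-Gal4 driving even β-galactosidase shifts that balance. Neither parental control contains this generic contribution, so crediting a protein with a behavioral effect requires comparison with unrelated proteins under the same driver.

Here, however, the only output is the location of labeled cells. No behavior is measured or attributed to β-galactosidase, so a day/night shift never enters the inference.

Stain the three genotypes together, image them with identical settings, and identify clock neuron groups by position and PER labeling. List the cells whose β-galactosidase signal exceeds that in both controls, and make the map with the crosses already planned.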